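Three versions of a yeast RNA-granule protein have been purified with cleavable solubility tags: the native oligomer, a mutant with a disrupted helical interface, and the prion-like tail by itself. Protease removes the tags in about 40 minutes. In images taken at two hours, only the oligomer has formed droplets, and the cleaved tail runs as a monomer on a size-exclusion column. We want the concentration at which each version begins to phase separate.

The two versions that look clear are the weakly interacting ones, and they have had only two hours. To see why that matters, consider what a visible droplet requires. The tag must be removed, the concentration must exceed the threshold, and a nucleus must form and grow.

A clear well can therefore be either below threshold or still waiting. For weak constructs, the wait can last 10 to 12 hours, probably because nuclei rarely form. The protein can remain monomeric meanwhile, so the column cannot distinguish these possibilities either. It follows that the present images give no lower bound.

To separate concentration from delay, incubate for at least 12 hours. To keep conditions fixed during that time, seal the samples upon adding protease and hold the temperature steady. To compare fairly, score every version at the late time the slowest requires.

Since the delay varies between proteins, check again at 24 hours and continue if the boundary has dropped. Each apparent threshold then lies between the highest clear concentration and the lowest containing round droplets.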